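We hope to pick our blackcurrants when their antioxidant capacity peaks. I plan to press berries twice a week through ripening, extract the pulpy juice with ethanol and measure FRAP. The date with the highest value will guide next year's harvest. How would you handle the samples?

A FRAP value comes from the blue colour formed as the sample reduces an iron complex, usually after the extract has been clarified. For at least one cloudy juice, that early clarification gives lower values than filtering after the reaction, though which is more accurate is unsettled. Allow for the same in blackcurrant until you have compared both orders on early and late pickings.

Add FRAP reagent to uncleared extract, finish the incubation, filter through 0.22 μm Nylon 66 and read against similarly filtered standards and blanks. Choose your date from that series.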